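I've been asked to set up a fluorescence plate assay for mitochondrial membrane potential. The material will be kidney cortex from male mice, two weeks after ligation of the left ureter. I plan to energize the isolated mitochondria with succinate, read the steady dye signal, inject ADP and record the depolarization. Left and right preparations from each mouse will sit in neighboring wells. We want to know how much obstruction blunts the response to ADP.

Which wells will show me a normal response? The right kidney can't supply them. By two weeks, mitochondria isolated from its cortex have lost about half their depolarization in response to ADP on succinate, along with about half their ADP-stimulated respiration. Reading a dye instead of oxygen leaves me with the same reference problem.

My planned subtraction works out as left − right = (left − sham) − (right − sham). Whatever both sides lose disappears, so two overlapping traces could both be abnormal.

I might be tempted to approve the right kidney from its signal before the injection. However, steady membrane potential looks normal on that side despite the defect. The resting signal and the ADP response each need their own comparison with sham.

I'll request sham operations alongside the ligations and collect those animals' left kidneys at two weeks. Each plate will carry sham, contralateral and obstructed preparations as three groups. I'll report obstructed minus sham as the effect of obstruction, with contralateral minus sham beside it.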